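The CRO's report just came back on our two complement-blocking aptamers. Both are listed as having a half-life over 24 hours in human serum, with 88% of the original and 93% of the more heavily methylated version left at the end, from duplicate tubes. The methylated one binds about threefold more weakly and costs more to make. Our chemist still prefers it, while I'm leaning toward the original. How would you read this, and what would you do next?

I'd provisionally go with the original. With duplicate tubes, 88% versus 93% is within ordinary assay scatter, and neither decayed enough to estimate a half-life. The methylated version therefore has no demonstrated stability advantage to offset its weaker binding and higher cost. However, human sera vary widely in nuclease activity, and a mild one can hide a severalfold difference.

Before committing, I would do the following:

- Ask the CRO for individual values, raw traces and evidence that a degradable control disappeared. Confirm that the serum wasn't heat-inactivated and that the method distinguishes full-length from slightly shortened material.
- Retest both in at least three separate human sera, sampling from 5 minutes to 24 hours, with the pegaptanib oligonucleotide as a clinical benchmark (matched for PEG status). Rank them in the most active serum, screening more if nothing decays.
- Compare both aptamers in a hemolysis or complement activation assay for the relevant pathway, using eight to ten concentrations in triplicate and serum from about three donors. Use as much serum as the assay allows, since dilution flatters potency, and compare the concentrations giving 90% inhibition.
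- If animal work is next, check stability and inhibition in that species' serum.

Your chemist could still have a case if only the methylated version keeps up with the benchmark, or if you need several days of exposure. Many complement proteins are so abundant that dose depends more on target concentration than affinity, so the threefold penalty may barely show. If potency is equal and long exposure matters, compare pharmacokinetics in the final format, because kidney clearance usually limits a well-protected, unconjugated aptamer before nucleases do. Agree beforehand on how much improvement would justify the extra cost.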